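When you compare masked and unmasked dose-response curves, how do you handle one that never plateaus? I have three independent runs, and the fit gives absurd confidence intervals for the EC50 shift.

If the masked curve never plateaus, its EC50 isn't defined by your data, so I would report the shift at a response level both curves reach. The huge intervals arise because the fit can trade a higher top against a higher EC50 almost freely.

Fit each run's masked and unmasked curves together with a four-parameter logistic on log concentration, sharing the bottom. If protease-treated material recovers the full response and the rising portions look parallel, you can reasonably share the top and slope too, and fit the log EC50 ratio directly. State that assumption, since recovery after cleavage doesn't prove the intact molecule has the same maximum. This works best when the masked curve gets past halfway.

If it only reaches 30% or so, or the slopes differ, compare the concentrations giving a fixed response, such as 20% of the unmasked maximum. Use the same level throughout and call it a dose ratio at that level. If the curve barely leaves baseline, give a bound. For example, staying below half-maximal at 1 µM against an unmasked EC50 of 2 nM means a shift greater than 500-fold. Don't average bounds in as measured values, or normalize the masked curve to its own highest point.

Calculate one log ratio per run, take the mean and 95% interval, and back-transform. With three runs the t multiplier is 4.3, so even good data give a fairly wide interval, and I would show all three values. For individual fits, use profile likelihood intervals, which reveal when the upper limit is undetermined.

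Next time, add two or three threefold steps at the top if solubility allows, with a matched buffer control, and put unmasked and protease-treated samples on every plate. Check the masked stock on a reducing gel too, because just 1% cleaved material can cap the apparent shift near 100-fold.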